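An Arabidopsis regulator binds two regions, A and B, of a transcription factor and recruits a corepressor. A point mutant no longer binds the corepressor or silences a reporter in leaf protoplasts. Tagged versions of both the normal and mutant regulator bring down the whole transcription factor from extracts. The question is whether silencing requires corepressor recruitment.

The usual reading equates a retained band with intact binding, but a band only requires enough complex to survive washing. If each contact suffices, then:

Band present = contact A holds OR contact B holds.

Selectivity requires A AND B, which this cannot establish. Deleting region A reduces the expression to B alone, and deleting B reduces it to A. Therefore, repeat the pull-down with each deletion beside the whole factor, using both regulators from the reporter assay. If only the normal regulator recovers a deletion, failed silencing could reflect that lost contact, lost corepressor binding, or both.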